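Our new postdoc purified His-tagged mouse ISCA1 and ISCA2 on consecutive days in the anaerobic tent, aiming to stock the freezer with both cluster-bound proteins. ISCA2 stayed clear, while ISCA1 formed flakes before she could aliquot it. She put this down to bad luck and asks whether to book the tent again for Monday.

Such flakes can arise because ISCA1, unlike ISCA2, may precipitate anaerobically despite staying soluble and nearly fully [2Fe–2S]-loaded in air. Labs' outcomes vary, so she should purify half a pellet each way in identical buffers. Compare spectra first, since air can change cluster type or site without unloading the protein. If they match, choose the route recovering more soluble, loaded protein. If they differ, favor the tent. If only air works, verify cluster type independently, for example by whole-cell Mössbauer spectroscopy. Keep transfer assays anaerobic regardless.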